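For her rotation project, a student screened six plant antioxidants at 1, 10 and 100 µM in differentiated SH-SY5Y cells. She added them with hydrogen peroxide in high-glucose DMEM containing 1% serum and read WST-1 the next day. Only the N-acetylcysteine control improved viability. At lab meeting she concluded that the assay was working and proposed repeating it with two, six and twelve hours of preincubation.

Trusting the positive control and then adjusting timing is the customary response, but it leaves the medium untested. N-acetylcysteine protects in DMEM and Neurobasal alike, whereas another antioxidant may show its effect only in the latter, with no preincubation needed.

She should instead set up her DMEM plates beside cultures placed, one day early, in phenol red-free Neurobasal-A with antibiotics, 0.4% antioxidant-free B27 and no serum. Each medium needs its own compound toxicity check and peroxide titration, including matched injury, as Neurobasal cultures are more vulnerable. Her tenfold dilutions could miss a protective window, so she should use finer steps, added with peroxide for 24 hours. Alongside 1 mM N-acetylcysteine, 5 µM carnosic acid provides a medium-sensitive control.

She should pair WST-1 with LDH and cell-free blanks containing the compounds. Protection within each medium equals 100 × (antioxidant with peroxide − peroxide alone) / (vehicle − peroxide alone), reported with confidence intervals and a compound-by-medium interaction test.

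How often medium matters is unknown, as the evidence is scant. A failed carnosic acid control in Neurobasal calls for checking stock and injury before dismissing her six candidates.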